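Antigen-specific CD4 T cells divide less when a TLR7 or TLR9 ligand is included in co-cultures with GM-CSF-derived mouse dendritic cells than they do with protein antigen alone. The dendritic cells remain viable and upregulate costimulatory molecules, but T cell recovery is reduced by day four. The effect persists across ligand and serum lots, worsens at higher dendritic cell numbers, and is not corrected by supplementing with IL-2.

The likeliest cause is nitric oxide together with prostaglandin E2 (PGE2). GM-CSF cultures contain macrophages and DCs that make these in response to TLR ligands plus T cell IFN-gamma, arresting and killing T cells despite good costimulation.

- Measure nitrite with the Griess assay and PGE2 by ELISA. From the start, cross 1400W (25 to 50 µM) or L-NMMA (40 µM, up to 0.5 mM if nitrite persists) with indomethacin (10 µM), since blocking either pathway alone may rescue little. Restored division and live counts, relative to antigen alone with matching inhibitors, would confirm it.
- If both mediators return to baseline without rescue, try anti-IFNAR1 (10 µg/ml) for type I interferon.
- If cells divide and then die, titrate antigen down to test for overstimulation.

Don't rank adjuvants on rescued division alone, as the order may differ in mice. For routine assays, pulse the DCs with antigen and ligand, wash, use one per 10 to 20 T cells, and read on day three. Should suppression persist, use Flt3L-derived or splenic DCs.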